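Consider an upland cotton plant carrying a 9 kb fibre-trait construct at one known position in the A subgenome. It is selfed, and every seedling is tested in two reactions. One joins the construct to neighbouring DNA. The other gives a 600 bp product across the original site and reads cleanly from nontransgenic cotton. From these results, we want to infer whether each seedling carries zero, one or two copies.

Let k be the number of inserted copies. With a short extension time, 2 − k target copies can yield the 600 bp product. Both D-subgenome copies remain whatever k is.

For k = 0 or 1, a perfect template exists and can outcompete D. For k = 2, that competition disappears, and D may amplify at the same size. Thus k = 1 and k = 2 can look identical, and validation at k = 0 cannot reveal it.

What differs is the band's origin. It follows that we must sequence it from each two-band seedling and examine positions where A and D differ. A bases support k = 1, while consistent D bases imply k = 2. Primers with more 3' mismatches to D should then remove the band only from the latter plants.

Selfing gives a 1:2:1 ratio, so n carriers lack homozygotes with probability (2/3)^n, below 1% at twelve. If that many all give A reads, neither chance nor the homeolog explains them well. We should then suspect an abnormal insertion, check both junctions and prefer another event.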